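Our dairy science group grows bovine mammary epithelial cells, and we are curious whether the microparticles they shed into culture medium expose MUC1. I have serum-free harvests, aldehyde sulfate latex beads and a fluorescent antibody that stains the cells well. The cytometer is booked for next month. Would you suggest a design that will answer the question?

Most people compare against an isotype, but antibodies can outstain isotypes and blanks on particles lacking their target. Instead, process particles from confirmed MUC1-negative bovine cells exactly like yours, using equal amounts and the same antibody. Subtract their fluorescence, and trust only differences that consistently surpass the variability between negative batches.

Also expose blocked, particle-free beads to the antibody, since blocking latex is not dependable everywhere. If they stain persistently, try labelling and washing your particles before adding beads. Run the MUC1-negative particles regardless of the order.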